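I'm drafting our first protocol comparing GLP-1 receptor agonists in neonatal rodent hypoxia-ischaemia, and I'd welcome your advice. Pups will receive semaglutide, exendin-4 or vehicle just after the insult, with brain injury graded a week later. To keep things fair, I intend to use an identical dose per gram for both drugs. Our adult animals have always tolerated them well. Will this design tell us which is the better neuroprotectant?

It could pick the wrong winner, because equal doses can do unequal harm. Despite good adult tolerability, semaglutide can leave injured mouse pups hypoglycaemic for a day or longer and kill some, while the same dose of exendin-4 spares them. Any protection may then disappear from the average.

Begin with a pilot in injured pups. For both drugs and vehicle, record deaths and measure glucose at baseline, 30 minutes, 2 hours and 24 hours. Correct any fall with oral glucose, initially 2 mg/g, and recheck whether more is needed.

Next, give each drug its own dose range. Roughly 0.1–0.5 µg/g, injected once, is a starting range for semaglutide. Keep a dose that protects without lowering glucose or survival.

If your planned dose lowers glucose, test it alongside a smaller dose and vehicle, all with and without supplementation. This separates the effects of dose and glucose, which the limited mouse evidence has not done. Also log temperatures after return to the dam, as cooling can inflate apparent benefit.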